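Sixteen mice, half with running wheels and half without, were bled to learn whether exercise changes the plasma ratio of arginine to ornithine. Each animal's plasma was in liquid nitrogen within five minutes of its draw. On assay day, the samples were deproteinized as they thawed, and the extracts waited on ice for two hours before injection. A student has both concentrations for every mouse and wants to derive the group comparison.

Let A and O be circulating arginine and ornithine. If arginase converts an amount x after collection, the measured ratio is (A − x)/(O + x).

When mouse whole blood waits on ice for about two hours, x can consume most of A. Here, however, plasma was frozen within minutes, and only extracts stripped of protein, including the enzyme, waited on ice. Thus x is negligible, and the expression reduces to A/O.

Divide arginine by ornithine for each mouse, then compare the groups as usual, for example with Welch's t-test on the log ratios.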